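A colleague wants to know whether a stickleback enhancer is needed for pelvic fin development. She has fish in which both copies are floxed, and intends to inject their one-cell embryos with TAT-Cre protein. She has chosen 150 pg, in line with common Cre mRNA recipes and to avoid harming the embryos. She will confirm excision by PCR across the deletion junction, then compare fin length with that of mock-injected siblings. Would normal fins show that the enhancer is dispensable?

They would not, since the enhancer might still be present in nearly every cell. In zebrafish reporter embryos, TAT-Cre does nothing detectable at 100 pg and produces chiefly mosaics at 0.5 ng. Around 1 ng makes about two thirds of carriers healthy and fully converted, without extra early losses. Heavy losses do occur at 10 ng, where about half die or develop abnormally.

Those figures are only a starting point for a native stickleback locus. She should expect to try 2 ng first, as 2 nL at 1 µg/µL into the cell, and run 0.5, 1 and 5 ng and mock injections beside it in one clutch. The volume and scoring days should be adapted to stickleback.

Her junction PCR also needs a partner, because a mosaic gives a deletion band too. After scoring health, she should assay the intact floxed allele. She should then adopt the dose yielding the most healthy fish that lack it, and base the fin comparison on animals whose fin tissue passes that same test.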